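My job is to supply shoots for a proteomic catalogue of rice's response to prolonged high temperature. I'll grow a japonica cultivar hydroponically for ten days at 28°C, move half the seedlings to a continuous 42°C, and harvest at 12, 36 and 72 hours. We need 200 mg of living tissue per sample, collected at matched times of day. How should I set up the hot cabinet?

Copying the control settings and changing only the temperature sounds clean, but temperature drags another variable along. Warm air holds far more vapour, so at a fixed relative humidity it draws water faster from anything wet. If replacement lags for long enough, a heating experiment becomes a drying experiment too.

Here the leaves lose the water and the roots must replace it. At 65% humidity, going from 28°C to 42°C raises the vapour pressure deficit from 1.3 to 2.9 kPa. My later samples could be full of dehydration proteins that I would catalogue as heat responses, and the last harvest might be mostly dying tissue. Lowering the humidity to help the leaves cool would probably make that worse.

Standing in solution doesn't protect young rice from lethal shoot dehydration over days at this temperature. More seedlings survive in near-saturated air, even with evaporative cooling suppressed, probably because they keep their water. So I'll collect the main samples near saturation, replenish the solution daily, and heat a second set at 65%. At each harvest I'll log leaf temperature and measure relative water content on spare leaves, soaking them overnight for turgid weight. Proteins that respond at both humidities will be my heat candidates, while those that appear only in the drier, water-depleted shoots will be flagged as possible dehydration responses.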